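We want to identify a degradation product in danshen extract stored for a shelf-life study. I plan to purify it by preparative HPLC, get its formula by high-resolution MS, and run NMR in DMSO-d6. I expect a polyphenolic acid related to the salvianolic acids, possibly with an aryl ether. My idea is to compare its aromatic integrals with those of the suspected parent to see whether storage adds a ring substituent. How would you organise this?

A lower aromatic integral will not by itself prove a new substituent. Two protons of salvianolic acid O, one aromatic and one oxymethine, escape detection in DMSO-d6, where they seem to broaden away. With D2O, both show as broad singlets. Should your product share that behaviour, you could report a storage reaction that never occurred.

First subtract OH and COOH hydrogens from the product's own formula, and compare the result with its C–H integrals. Watch also for couplings without partners.

If there is a deficit, put a few microlitres of D2O into the same tube, repeat the acquisition with unchanged settings, and count again, including broad new peaks.

Next, obtain any missing carbon shifts from room-temperature HSQC and HMBC. When the hydrogens balance, connect the units by HMBC and locate any ether by NOESY, using the recovered signals too.

Make the comparison with the parent last, and assign an extra ring substituent only if the completed count and correlations still require one.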